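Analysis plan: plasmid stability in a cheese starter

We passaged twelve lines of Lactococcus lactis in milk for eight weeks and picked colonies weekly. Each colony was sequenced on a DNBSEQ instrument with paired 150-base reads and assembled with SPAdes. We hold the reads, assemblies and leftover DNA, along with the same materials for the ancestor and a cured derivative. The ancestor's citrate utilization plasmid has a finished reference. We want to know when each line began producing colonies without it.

No loss event will be scored until that colony's reads have been examined. SPAdes can discard an entire plasmid even when the reads suffice to rebuild it, which here would mimic loss during passage. The final graph offers no independent confirmation, because it undergoes the same simplification as the contigs. Good depth and recovery in the previous week are no guarantee either.

Every colony without an assembly match will be handled as follows.

1. We will map its trimmed reads to the plasmid reference and its own assembly together, so that shared sequences show up as ambiguous.
2. We will calculate breadth (covered plasmid bases divided by plasmid length) and relative depth (median plasmid depth divided by median chromosomal depth). The ancestor and cured derivative will guide the cutoffs.
3. Nearly full coverage at a depth resembling the ancestor's will count as retention. Coverage of insertion sequences alone will not. Very low relative depth will be flagged as possible contamination or carriage by few cells.
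4. We will reassemble with plasmidSPAdes and repeat the search, starting with colonies that map positive. Other assemblers or k-mer settings may help. Failure will not count as loss, since plasmidSPAdes misses plasmids whose depth resembles the chromosome's.
5. Unclear cases will go to PCR on the leftover DNA.

How often assembly drops this particular plasmid is unknown, so we will record how many calls these checks reverse.

Colonies with adequate depth and no plasmid-specific coverage will be scored "not detected in the reads", and only these will inform the timing of loss. Even they could have lost the plasmid during the final culture, extraction or library preparation. Any unchecked colony will remain "not detected in the assembly", making retention for that week a minimum.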